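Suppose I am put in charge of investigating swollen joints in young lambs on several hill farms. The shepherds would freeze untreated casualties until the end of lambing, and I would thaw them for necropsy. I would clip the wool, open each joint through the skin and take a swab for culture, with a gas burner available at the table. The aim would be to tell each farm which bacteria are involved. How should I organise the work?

I should start with 70% alcohol on the skin, followed by 2–4 seconds of flame. The burner alone is tempting, but in frozen and thawed suckling piglets it leaves around two of every three joint swabs mixed. Alcohol first roughly halves that, probably by removing skin bacteria that would survive flaming. That benefit is known for piglets up to four weeks old. Lambs have a different coat, so I'll adopt the preparation and monitor it without promising the same gain.

I'll thaw the lambs the day before necropsy and clip closely over each joint, clearing away the loose wool. Then I'll apply the alcohol, cap the bottle and set it well aside, and flame the site. I'll make the cut with a sterile blade and swab the synovial membrane without brushing the wound edges. After that I'll note any exudate or thickening and fix a piece of membrane for histology. Every joint gets its own preparation, blade and swab.

At plate reading I need to record how pure and how heavy the growth is, as well as what it is. Even properly prepared piglets give nearly a third mixed cultures, and their normal-looking joints frequently grow something. I therefore won't call a lamb's joint arthritic just because its plate is positive. Plentiful pure growth from an inflamed joint will carry much more weight than a few assorted colonies.

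My check will be the running share of mixed cultures. If it remains high, I'll swab the prepared surface immediately before incision to see whether anything is surviving there. If the surface is clean, the next thing to try is fluid aspirated straight after euthanasia, an option whose advantage is still unsettled.

The first batch will get clipping, alcohol and flame, and I'll review those plates before thawing the second.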